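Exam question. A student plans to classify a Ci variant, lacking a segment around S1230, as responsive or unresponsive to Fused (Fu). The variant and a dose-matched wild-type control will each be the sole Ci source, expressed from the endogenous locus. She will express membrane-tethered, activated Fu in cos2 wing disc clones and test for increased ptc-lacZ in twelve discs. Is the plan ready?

Model answer. Overexpression artefacts are not a concern, because both alleles are expressed from the endogenous locus.

The weakness is that a sensitised background is treated as a neutral amplifier. Removing a pathway component can change the direction of a mutant's response even while the control behaves as expected. Here the component is Cos2 and the mutant has lost a Fu site. A test for increases would probably return "unresponsive", concealing both inhibition without Cos2 and any activation with it.

Without Cos2, Fu roughly doubles wild-type Ci activity, whereas variants missing a site cluster typically lose one-third to two-thirds of theirs, or at best hold steady. The cause is unknown. She should use smo clones with and without Cos2, measure each with and without activated Fu, and test the differences two-sided. Before accepting "unresponsive", she should also compare the variant's anterior-posterior border signal with and without Fu kinase activity.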